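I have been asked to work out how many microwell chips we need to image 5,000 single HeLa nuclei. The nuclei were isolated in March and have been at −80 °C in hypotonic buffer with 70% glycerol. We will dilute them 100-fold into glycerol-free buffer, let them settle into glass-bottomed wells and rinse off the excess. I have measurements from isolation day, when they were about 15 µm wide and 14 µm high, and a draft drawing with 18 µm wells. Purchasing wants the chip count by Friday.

The count depends on how many wells hold exactly one nucleus, and that depends on fit. My dimensions describe fresh nuclei, but we will load stored ones. I might expect the glycerol to wash out and the size to return, yet nuclei kept this way can stay about a quarter narrower and a third lower.

For a first estimate, I get 15 × 0.74 ≈ 11 µm in width and 14 × 0.67 ≈ 9 µm in height, with clearance to be added afterwards. The drawing would leave about 7 µm spare where 3 µm was intended, which could invite doublets or losses during rinsing.

Those factors have thin support, and neither the cause nor slow recovery is settled. I couldn't use them for fixed nuclei, nuclei frozen in cells or another medium. So I will split a new preparation, store half our way, and measure at least 20 fresh and 20 thawed nuclei on the chip glass in loading buffer. I will repeat this at our real loading delay and check a March vial too.

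Adhesion flattens nuclei, so I need two measurements. Width will be the mean of the long and short optical axes, and height will come from a calibrated image stack. I will redraw the wells around the thawed distribution, using several diameters if it is broad.

If anyone later compresses these nuclei, they will need each one's half-width R and height h to calculate the contact radius √(R(2R − h)) for a two-plate model with adhesion. They should match storage, indentation and frequency, plot modulus against size and include a fresh control. Shrinkage might double the apparent modulus even while the response looks normal.

Then I can load a pilot chip with thawed stock and divide 5,000 by its number of singly occupied wells. Any count I give before that is provisional.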